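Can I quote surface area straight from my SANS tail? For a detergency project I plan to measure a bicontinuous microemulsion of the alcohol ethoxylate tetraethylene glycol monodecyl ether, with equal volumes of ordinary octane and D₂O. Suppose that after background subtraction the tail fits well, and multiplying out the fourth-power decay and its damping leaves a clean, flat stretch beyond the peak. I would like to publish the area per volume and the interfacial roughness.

Yes, use ordinary Porod analysis. The situation that calls for more caution is a surfactant with a bulky hydrogenous sugar headgroup. Di-rhamnolipid microemulsions in bulk contrast give unusually low roughness and a high area for their domain size despite good fits, so those results are labelled apparent. Yours is a conventional ethoxylate with a clean plateau, exactly the class for which the model and its benchmarks are established.

Fit I = Kq⁻⁴exp(−q²t²) to the background-subtracted high-q points to obtain K and the roughness t. Evaluate the invariant Q by integrating q²I over q, extrapolating beyond the measured range at both ends. Then calculate S/V = πφ(1−φ)K/Q, where φ, the oil fraction of the oil-plus-water volume, is 0.5 for you. Include your plot of q⁴exp(q²t²)I against q so that readers can see the plateau.

For the domain size, fit the peak separately with the Teubner–Strey model and halve the period. Publish S/V and t as the area and roughness of your interface, with the usual fit and background uncertainties.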